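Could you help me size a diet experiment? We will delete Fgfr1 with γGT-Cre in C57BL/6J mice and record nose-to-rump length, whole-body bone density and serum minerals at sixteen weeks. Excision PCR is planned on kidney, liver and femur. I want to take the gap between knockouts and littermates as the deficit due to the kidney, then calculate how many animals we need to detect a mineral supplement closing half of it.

Hold the calculation until you know whether that gap can be credited to the kidney. This cross gives an excision signal in spine, on slim evidence, while long bone tests negative. Most knockouts have curly tails and somewhat under half have deformed vertebrae. The cause is unknown, so you could be sizing the experiment around a deficit that diet cannot change.

1. Run excision PCR separately on kidney, spine and long bone from several Cre-positive flox/+ mice, with Cre-negative controls. An inherited excised allele would mimic new deletion.
2. Inspect every tail and radiograph every spine, including Cre-only controls, and tabulate malformations by genotype.
3. Report limb measurements separately, beside minerals and hormones. These knockouts also have unexplained femoral trabecular loss, so the femur is not automatically a renal readout.

If the spine is positive or malformed, treat length and whole-body density as potentially confounded, by an unknown amount. In that case, do not base animal numbers on them. First try an independent proximal tubule driver that tests negative in spine, and size the experiment on a deficit that persists with a comparable renal defect.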